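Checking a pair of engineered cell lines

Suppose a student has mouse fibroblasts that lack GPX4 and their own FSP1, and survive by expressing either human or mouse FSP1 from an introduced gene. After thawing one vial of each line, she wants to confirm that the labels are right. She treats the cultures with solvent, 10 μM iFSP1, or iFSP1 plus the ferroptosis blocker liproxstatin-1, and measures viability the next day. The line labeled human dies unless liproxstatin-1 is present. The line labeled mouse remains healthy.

An inhibitor's selectivity should be trusted in the kind of system where it was established. For iFSP1, difficulty appears when its reputation in cells is carried over to purified protein. In the NADH/resazurin assay it inhibits mouse FSP1 with an IC50 around 13 μM, compared with about 0.3 μM for human. A 30 μM dose then suppresses both substantially, and species are better distinguished near 2 μM, using limits from curves in that assay.

This student is measuring the survival of intact cells, where 10 μM iFSP1 does distinguish human from mouse FSP1. The ordinary interpretation holds, and she has no reason to lower the dose on the strength of purified-enzyme values.

She should express viability as a percentage of each line's own solvent control and compare replicate wells. Death with iFSP1 indicates dependence on human FSP1, and rescue by liproxstatin-1 shows that the death is ferroptotic. Survival of the other line is what mouse FSP1 predicts. Both results support the labels, and she can expand the cultures.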